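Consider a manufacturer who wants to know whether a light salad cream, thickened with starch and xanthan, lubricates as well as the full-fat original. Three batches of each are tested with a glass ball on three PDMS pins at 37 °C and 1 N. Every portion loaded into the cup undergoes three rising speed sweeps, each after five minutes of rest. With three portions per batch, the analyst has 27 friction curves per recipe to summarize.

Sort the curves by sweep number before averaging. Shear and warmth alter a thickened emulsion, so sweep 1 describes nearly intact salad cream, while sweeps 2 and 3 describe increasingly worked material. Friction can fall further in a light recipe than in a full-fat one. Discarding sweep 1 as running-in can therefore almost erase their difference, and pooling all sweeps dilutes it.

For each recipe, speed v and sweep k, calculate mean μ_k(v) = Σ_j μ_jk(v)/N over the N fresh loadings j. Obtain the standard deviation from those same values. Draw one panel per sweep against log speed and compare the recipes within it, checking that differences hold across batches. Include the low-speed friction peak, where gaps may be large. At that peak, calculate (μ₁ − μ₃)/μ₁ for each loading to compare how much the recipes change.

Finally, examine successive loadings on the same cleaned pins. If high initial friction returns every time, permanent wear cannot explain the fall. Discard sweep 1 only if it reflects surface conditioning alone, as a drop confined to new pins would suggest.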